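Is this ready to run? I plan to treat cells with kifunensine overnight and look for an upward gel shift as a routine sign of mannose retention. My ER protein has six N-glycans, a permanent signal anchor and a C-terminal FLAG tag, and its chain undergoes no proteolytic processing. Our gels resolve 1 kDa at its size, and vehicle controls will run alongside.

Best answer: Most people would worry that the shift will be too small, but a couple of extra mannoses on each of six glycans adds about 2 kDa, which your gels resolve.

A subtler issue is naming a species from its migration, since different species can travel alike. On sizing columns, a six-subunit protein can pass for a four-subunit one. With prolonged kifunensine, EDEM1 shifts partly for a reason other than N-glycans, possibly because more of it keeps its slowly cleaved signal sequence.

That mimicry needs cut and uncut chains whose proportions can change. Yours always keeps its anchor, so the anchor weighs the same in both lanes. Go ahead as planned, and report a small rise as consistent with retained mannose.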